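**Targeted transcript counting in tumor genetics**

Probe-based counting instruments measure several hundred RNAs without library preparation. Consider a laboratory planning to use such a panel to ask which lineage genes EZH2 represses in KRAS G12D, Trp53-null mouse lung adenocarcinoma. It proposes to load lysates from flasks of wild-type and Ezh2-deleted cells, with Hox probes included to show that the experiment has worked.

Each count comes from a transcript made under the conditions in which the cell grew. In this cancer, Ezh2 deletion induces Hox genes in flat culture but leaves them silent in tumoroids and tumors, whereas Foxp2 increases throughout. Even perfectly accurate counts from flasks therefore nominate genes that never respond in the lung.

The laboratory should load tumoroids and freshly sorted tumor cells, with Foxp2 as the positive control probe. It should calculate null-to-wild-type ratios within each material and select the few genes that rise significantly in both.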